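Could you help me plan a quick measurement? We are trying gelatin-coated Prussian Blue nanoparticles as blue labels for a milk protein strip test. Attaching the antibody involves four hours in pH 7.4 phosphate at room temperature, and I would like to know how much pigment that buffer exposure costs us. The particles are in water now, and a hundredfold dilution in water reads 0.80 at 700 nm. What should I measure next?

The reading that matters most is one taken immediately after the particles enter the phosphate. At pH 7.4 their band shifts blueward and shrinks within seconds, so your 0.80 could become roughly 0.64 with all the pigment still there. That is a reversible response to pH, and comparing against water would count it as damage.

Blank with room-temperature phosphate. Make three dilutions in it, mixing and reading each within a minute, and call each first value 100%. Reread over the next few minutes, and extrapolate back to mixing if the signal is falling fast. At four hours, confirm that the pH is unchanged and read again. Your 700 nm setting is fine if you keep it throughout. For each tube, use blank-corrected values to calculate:

Percent lost = 100 × [1 − A(phosphate, 4 h) / A(phosphate, 0)].

The drop of about a fifth is only a guide for your coating. To check that yours is reversible, bring a fresh aliquot back to the stock's pH. After volume correction, the original spectrum should return, provided the particles have not clumped.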